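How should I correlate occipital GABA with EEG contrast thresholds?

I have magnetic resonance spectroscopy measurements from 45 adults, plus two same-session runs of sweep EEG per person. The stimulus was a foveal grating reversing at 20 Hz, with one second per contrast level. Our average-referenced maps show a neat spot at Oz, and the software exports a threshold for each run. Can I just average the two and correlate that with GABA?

Work on the thresholds first, because their measurement error pulls the correlation toward zero. Your reference preserves most of the background shared by posterior electrodes. With such a focal response, a local reference can discard more noise than signal and make individual estimates more repeatable.

Return to the waveforms, fix bad channels, and subtract the average of Oz, O1, O2, POz and Iz throughout. This behaves like a Laplacian. Average trials at each contrast, Fourier transform, and z-score the 20 Hz amplitude against 13–18 and 22–27 Hz. Use each person's single electrode with the best mean z over the higher-contrast half. Descending in contrast, their threshold is the last nonsignificant level preceded by at least three out of four levels above 2.33.

Before looking at GABA, compare both references on z-scores, missing thresholds and ICC(3,1) between runs, bootstrapping people for intervals. Choose on that basis, then average the runs and correlate.

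Describe the result as concerning EEG thresholds, since even repeatable ones may track behavioral sensitivity poorly.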